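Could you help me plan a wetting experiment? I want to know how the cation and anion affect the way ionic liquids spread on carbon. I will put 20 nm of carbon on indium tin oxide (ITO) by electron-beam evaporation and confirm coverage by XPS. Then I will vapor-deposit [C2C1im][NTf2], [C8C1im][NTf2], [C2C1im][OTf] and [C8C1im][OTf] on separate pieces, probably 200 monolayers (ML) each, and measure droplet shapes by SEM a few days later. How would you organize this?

First, arrange to inspect the carbon after dosing. A 20 nm coating almost completely suppresses the ITO signal in XPS, yet it can open or detach once these liquids are on it, so your droplets may not sit on carbon. The evidence is SEM images that have not been quantified, and the cause is unsettled.

1. Lower your dose. At 200 ML, [C2C1im][NTf2] leaves uncovered ITO, while [C8C1im][NTf2] stays continuous but can develop pinholes. Start both at 100 ML. With [C8C1im][OTf], 100 ML detaches carbon at the coating's edge, although the interior can reasonably be treated as carbon. With [C2C1im][OTf], ITO already shows at 100 ML and no safe dose is known, so start below that.

2. Prepare two controls for each liquid: bare ITO that receives the dose, and coated ITO that is handled identically but receives no liquid.

3. After your usual delay, image the controls and your highest-dose sample at high magnification. Examine droplet gaps, pinholes and coating edges, looking for the texture of bare ITO and for small droplets within the gaps.

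4. Confirm suspect gaps by AFM step heights or a stronger indium XPS signal after dosing. Appearance alone does not identify ITO, and SEM cannot show the coating beneath droplets. Liquid can mask indium, so a weak signal does not clear a sample.

5. Exclude edges and damaged regions, since shapes there cannot be attributed to carbon alone.

6. Read the two coated samples together. If both have openings, fix the coating or its handling. If only the dosed one does, lower the dose and image again. If neither does, accept that dose for that liquid.

Dose itself changes droplet formation, so compare the liquids only at a shared dose that passes for each. To include all four, begin your search below 100 ML.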